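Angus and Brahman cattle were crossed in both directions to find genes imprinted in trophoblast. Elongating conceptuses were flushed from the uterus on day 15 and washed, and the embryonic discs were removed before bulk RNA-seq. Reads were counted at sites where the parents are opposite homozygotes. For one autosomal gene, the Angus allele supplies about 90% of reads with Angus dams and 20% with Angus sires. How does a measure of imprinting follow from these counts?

The measure depends on whose cells supplied the RNA. Let s be the Angus allele's share without any parental effect, and let b be the parental bias. In pure trophoblast, the Angus share is s + b/2 when inherited from the dam and s − b/2 when inherited from the sire. Their difference, D, equals b, so the breed effect cancels.

If maternal cells contribute a fraction f of the gene's transcripts, the difference becomes D = f + (1 − f)b. This matters in invasive placentas, where adhering maternal interface cells can make f large for genes that seem unremarkable in bulk decidua.

These conceptuses, however, were flushed on day 15, while still lying free in the uterus. Nothing had attached or invaded, so f is effectively zero and D = b. No decidual correction or interface mapping is needed.

Here b = 0.90 − 0.20 = 0.70. Apply the ordinary requirement of a significant absolute bias of at least 0.4, replicated across conceptuses. If it holds, report the gene as imprinted, with preferential maternal expression in day 15 trophoblast.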